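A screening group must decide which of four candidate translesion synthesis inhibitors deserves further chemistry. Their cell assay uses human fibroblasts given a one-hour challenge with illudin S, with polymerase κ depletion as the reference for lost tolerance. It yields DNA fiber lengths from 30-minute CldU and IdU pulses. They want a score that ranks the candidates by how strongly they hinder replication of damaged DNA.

Track length equals average speed times pulse duration. With CldU given before treatment, median IdU length / median CldU length therefore estimates v(t)/v(baseline), where t is time since washout. In tolerance-deficient cells, v(t) falls for hours, probably because illudin S requires activation. At t = 0, even good inhibitors may score near one. Hence wait about three hours without illudin S before adding IdU. Medians need no pairing, so the tracks need not touch. Rank candidates by the drop from identically timed inhibitor-only controls. The interval is only lightly tested, so first check zero, one and three hours with the depleted reference.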